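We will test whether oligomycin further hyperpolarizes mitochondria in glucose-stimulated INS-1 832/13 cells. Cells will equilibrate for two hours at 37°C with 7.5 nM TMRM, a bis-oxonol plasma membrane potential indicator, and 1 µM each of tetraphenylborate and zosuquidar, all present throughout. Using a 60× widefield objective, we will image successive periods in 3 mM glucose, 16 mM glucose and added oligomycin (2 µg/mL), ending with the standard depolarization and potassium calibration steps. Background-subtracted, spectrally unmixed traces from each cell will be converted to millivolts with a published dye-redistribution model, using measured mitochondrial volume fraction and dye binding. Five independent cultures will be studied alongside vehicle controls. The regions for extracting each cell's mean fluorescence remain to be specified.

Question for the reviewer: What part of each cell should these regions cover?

The proposed conversion uses mitochondrial volume fraction and dye binding, which largely determines what the regions must contain. A model of this kind treats fluorescence as the sum of dye in the matrix and in the rest of the cell, then uses the volume fraction to separate them. Regions drawn around bright mitochondria would enrich the matrix contribution beyond the fraction supplied to the model and risk biasing the millivolt values.

Mitochondrial masks might seem more sensitive, but INS-1 832/13 cells are small and fairly rounded, and widefield optics mix each mitochondrion's light with light from above and below it. Movement or fragmentation after glucose or oligomycin could also change which pixels pass a threshold, imitating a change in potential. A mean over the entire cell is much less affected by such rearrangement.

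That mean would mislead if matrix dye were quenched, but this is unlikely at 7.5 nM TMRM. Another concern is particular to beta cells. Glucose should depolarize the plasma membrane, and oligomycin should repolarize it as ATP-sensitive potassium channels reopen, drawing in TMRM regardless of any mitochondrial response. The bis-oxonol measurement and the model already account for this. Tetraphenylborate speeds redistribution, zosuquidar blocks P-glycoprotein efflux, and the vehicle controls will reveal drift, so none of these issues calls for a narrower region.

Excluding the nucleus is also tempting because it is dim. However, it occupies a substantial share of these cells and belongs to the nonmitochondrial space into which TMRM distributes, so omitting it would again overweight the mitochondria.

I recommend, with high confidence, one region covering each whole cell, including the nucleus, applied identically to both channels. The authors should ensure that their volume fraction likewise uses total cell volume, nucleus included. Because these cells cluster and may swell during calibration, each outline should contain its cell through the final frame without taking in a neighbour.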